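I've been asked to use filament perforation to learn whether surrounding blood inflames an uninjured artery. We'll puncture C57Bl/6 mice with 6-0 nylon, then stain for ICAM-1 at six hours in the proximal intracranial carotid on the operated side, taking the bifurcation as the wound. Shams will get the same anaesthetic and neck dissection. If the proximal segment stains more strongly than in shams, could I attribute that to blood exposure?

General surgical stress doesn't trouble me, since the shams share it.

I am less comfortable calling a stretch uninjured when something stiff has been pushed blindly through it. If a channel curves, the tip may dig in and exit there, so tissue supposedly on the way to the wound becomes the wound.

My chosen segment bends sharply just inside the skull. In C57Bl/6 mice it is where the filament usually seems to perforate, probably for that reason. Direct trauma could raise the staining, and I would be crediting blood with the effect of a hole. So I couldn't draw that conclusion.

I'll first trace the filament's exit in freshly euthanized pilots, leaving it about 2 mm beyond resistance. Sites vary, so I also need to locate each study animal's tear. I'll cut the carotid flush with the canal's inner opening, under direct vision, keep everything to beyond the bifurcation, and section from the proximal end. For blood exposure alone, I'll use a clot-covered artery that the filament never entered, and treat the whole operated carotid, from the canal onward, as potentially injured.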